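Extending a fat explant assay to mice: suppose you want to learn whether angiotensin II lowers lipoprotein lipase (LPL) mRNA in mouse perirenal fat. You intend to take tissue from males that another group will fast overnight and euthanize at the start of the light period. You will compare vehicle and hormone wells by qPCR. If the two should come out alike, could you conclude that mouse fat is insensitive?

Not from those donors alone. In perirenal explants from fed male rats, the hormone lowers LPL mRNA when collection is six or twelve hours after lights-on. Suppression is undetectable at lights-on, at mid-dark or after a 12-hour fast. This isn't established in mice, so treat it as something to check for.

The likely cause in rats is a shortage of phospholipase C β4. Isolated visceral fat cells need this protein for the suppression, and in tissue it peaks in the second half of the light phase and falls with fasting. However, LPL might already be too low to fall further, or the pathway might be blunted downstream. You would take the same steps under any of these explanations.

Split each animal's fat between vehicle and 1 µM hormone for 12 hours. Keep preculture identical, since the influence of collection time after about two days in culture is unclear. To test lights-on collection, compare suppression directly between several fed mice at each time. For your first attempt, use fed mice six hours after lights-on.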